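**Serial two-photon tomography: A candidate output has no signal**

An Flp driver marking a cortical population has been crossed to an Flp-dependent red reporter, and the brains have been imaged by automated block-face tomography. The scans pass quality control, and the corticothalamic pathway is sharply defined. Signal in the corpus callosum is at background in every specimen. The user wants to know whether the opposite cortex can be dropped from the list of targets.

**Possible causes:** The projection may be absent, or its axons may be too faintly labeled. A sharp corticothalamic pathway cannot distinguish these explanations, because massed fibers are much easier to detect than solitary ones. Bilateral reporter expression also disguises incoming branches as local ones.

**Remedy:** Relabel the population from one hemisphere with a strong Flp-dependent AAV expressing membrane-targeted GFP. Test several source areas, include large injections, and allow three to four weeks. Accept brains whose green cell bodies are reporter-positive and stay within the intended layer and side. Review successive planes through the matching contralateral area as well as the callosum, since arbors may be detectable when the crossing is not.

**Interpretation:** Keep the target if green branches appear there. Otherwise, report nondetection together with the sites and injection sizes, and seek independent tracing before asserting absence.

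**Caveat:** This failure is known from limited work with Cre. The same reasoning applies to Flp, but compare the viral and reporter channels to see whether your line is affected.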